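A formulation chemist would assume that a drug can't disturb a dye whose spectrum lies far from its own. Yet curcumin dims the tracer DiD when they share oil droplets. Nobody knows why, but cells taking up those droplets could seem to have swallowed fewer.

Now take an enzymologist, who times an enzyme's closing by trapping the closed form. A mutation can slow the trapping chemistry, and closure gets the blame. The mechanisms needn't be related. In both cases, the variable under test changes how an event becomes a signal.

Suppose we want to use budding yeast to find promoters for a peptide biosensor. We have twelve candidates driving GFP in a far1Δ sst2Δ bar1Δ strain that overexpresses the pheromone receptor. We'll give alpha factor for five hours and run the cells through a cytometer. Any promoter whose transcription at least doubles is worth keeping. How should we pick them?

Ask what else the pheromone can reach. It's our curcumin, or our mutation. Transcription is the event, and the accumulation of GFP in a cell is our dye or trap. If accumulation changes, every candidate's score changes with it. The analogy can't tell you which way, but here it's known to be upward, so all twelve could pass without one being regulated.

In strains like this, pheromone raises reporter per cell about three- to fourfold whatever the promoter, despite the FAR1 deletion. That rise follows dose and needs Ste12, just as real induction does. So treat PGK1 and TDH3 promoter reporters alongside, at the same locus. Subtract autofluorescence, divide by side scatter to allow for size and shape, and check that these constitutive controls now give fold changes near one. Then keep the candidates that still double, and confirm them by measuring mRNA.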